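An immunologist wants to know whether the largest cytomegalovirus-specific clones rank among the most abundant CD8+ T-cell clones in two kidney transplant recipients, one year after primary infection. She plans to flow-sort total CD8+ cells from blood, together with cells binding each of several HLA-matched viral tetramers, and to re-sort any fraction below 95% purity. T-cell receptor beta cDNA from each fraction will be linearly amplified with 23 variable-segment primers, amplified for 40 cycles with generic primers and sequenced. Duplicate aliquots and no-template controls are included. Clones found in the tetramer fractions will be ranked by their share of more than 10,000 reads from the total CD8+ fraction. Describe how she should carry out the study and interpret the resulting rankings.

She should proceed as planned and treat the rankings as a good approximate guide to clone size. If the leading tetramer-binding clones fall among the top ten or so in the total CD8+ fraction, they are among that patient's most abundant circulating CD8+ clones.

For each patient, she should sort all fractions from the same blood sample, check purity, and amplify the duplicates and no-template controls together. She should define clones by variable segment, joining segment and CDR3 nucleotide sequence, merging likely sequencing errors. Clones reproducibly enriched in a tetramer fraction can then be located in the total CD8+ ranking. Requiring enrichment prevents an abundant bystander carried through the sort from being called virus-specific.

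Reads count transcripts, so could different receptor expression distort the order? To make a minor clone look dominant, its cells would need roughly ten times the usual message or more. A year after infection, these are mostly resting memory and effector cells, whose average receptor transcript levels should differ only modestly from those of other T cells, whereas clone sizes span orders of magnitude. Such differences could swap neighbouring ranks but would not change the overall answer.

At 10,000 reads, a clone at 1% gives about 100 reads, with roughly 10% counting error, while clones with only a few reads cannot be ordered reliably. She should report each clone's rank and read share in both duplicates, separately for each recipient.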